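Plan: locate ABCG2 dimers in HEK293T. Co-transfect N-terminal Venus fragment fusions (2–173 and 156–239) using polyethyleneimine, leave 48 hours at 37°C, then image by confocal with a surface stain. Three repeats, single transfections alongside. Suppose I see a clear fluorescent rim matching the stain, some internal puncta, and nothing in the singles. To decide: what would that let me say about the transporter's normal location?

Venus fragments fluoresce only after they meet and fold together, so the signal marks where paired fusions end up. ABCG2's N-terminus is cytoplasmic, which puts both fragments on the same side of the membrane. Dark single transfections confirm that neither fragment gives the signal alone.

Could overexpression and the essentially irreversible Venus pairing give a false location? They can trap chance encounters, so brightness is no measure of dimer affinity. However, the fragments carry no surface-targeting signal, and ABCG2 is an obligate dimer that must pass ER quality control to get out. Tagging or overload would mainly strand it inside the cell, so they are poor explanations for a clear rim matching the surface stain.

With that rim in all three repeats, I can say that tagged ABCG2 dimers reach the plasma membrane in HEK293T, consistent with the transporter's normal location as a surface efflux pump. I will record the puncta as an internal pool, possibly protein in transit or awaiting degradation, and report the plasma membrane as the main finding.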